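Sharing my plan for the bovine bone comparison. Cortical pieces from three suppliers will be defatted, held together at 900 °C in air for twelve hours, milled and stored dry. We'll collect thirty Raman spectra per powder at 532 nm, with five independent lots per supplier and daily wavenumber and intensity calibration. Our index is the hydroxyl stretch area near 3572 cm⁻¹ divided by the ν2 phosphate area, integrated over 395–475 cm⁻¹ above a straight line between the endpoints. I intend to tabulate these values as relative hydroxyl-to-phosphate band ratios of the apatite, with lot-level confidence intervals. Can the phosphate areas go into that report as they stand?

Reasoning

I first need to consider what remains after twelve hours at 900 °C in air. Collagen burns away, water and most carbonate leave, and the mineral recrystallises into well ordered hydroxyapatite. Organic bands and their fluorescence should therefore be gone from the phosphate window. Hydroxyl content also changes during firing, so the ratio describes calcined apatite, with the shared firing keeping conditions comparable between suppliers.

Could phosphate end up outside the apatite? Calcium deficient bone can form some beta tricalcium phosphate, which would add area in this window without contributing hydroxyl. Bovine cortical bone usually remains overwhelmingly hydroxyapatite at this temperature, though, and an appreciable second phosphate phase would show in the same spectra. Traces of lime could take up moisture during milling, but calcium hydroxide bands near 357 and 3620 cm⁻¹ are separate from both targets.

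Milling and averaging thirty spectra should suppress orientation effects. The ν2 components near 430 and 447 cm⁻¹ are sharp after firing and sit comfortably within 395 to 475 cm⁻¹, so the straight baseline should remove only a small, consistent share of their tails. At 532 nm that window lies around 543 to 546 nm, where terbium can emit, but modern bone contains very little and this wavelength excites it poorly. Detector response differs between the two bands, which the daily intensity calibration addresses, and using lots as replicates gives the appropriate intervals.

I'm fairly confident that none of these effects materially distorts the denominator. Yes, the phosphate areas can go into the report as they stand, for relative band ratios of the calcined apatite.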